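How many things does one mutation break? The gene regulator YAP is often mutated to stop it binding its partner TEAD. That mutation also weakens its association with another partner, SRF, so a response lost in mammary cells can be wrongly credited to TEAD.

In the enzyme phospholipase D1, putting alanine at one serine is meant only to prevent phosphorylation. Reportedly it abolishes resting activity too, for unknown reasons, making phosphorylation look overly important. Both mutations do more than their labels say.

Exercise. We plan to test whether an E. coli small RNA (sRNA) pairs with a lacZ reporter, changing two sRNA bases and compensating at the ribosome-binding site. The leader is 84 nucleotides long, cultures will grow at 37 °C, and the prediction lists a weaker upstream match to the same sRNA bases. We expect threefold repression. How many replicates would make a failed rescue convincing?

Solution. The design assumes that one change has one consequence, but a part with several jobs can lose them all while only the intended loss is counted. Here the sRNA bases correspond to YAP's binding surface, and the two matches to its partners. The error takes a different form, however, because this is a rescue experiment. The mutation may break two duplexes while the compensation mends one. If repression needs both, every replicate will repeat the same false negative.

No number of replicates is enough, because compensating only the top site can fail, and leave wild-type repression in place, even when that site is real. First scan the leader and early coding region for all complements to the 10–15 sRNA nucleotides around the mutation, allowing wobble pairs. If there are just these two, build reporters compensated at each and at both, the last carrying four changes. Then replicate the whole panel, including the wild-type reporter, with empty vector, wild-type sRNA and mutant sRNA.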